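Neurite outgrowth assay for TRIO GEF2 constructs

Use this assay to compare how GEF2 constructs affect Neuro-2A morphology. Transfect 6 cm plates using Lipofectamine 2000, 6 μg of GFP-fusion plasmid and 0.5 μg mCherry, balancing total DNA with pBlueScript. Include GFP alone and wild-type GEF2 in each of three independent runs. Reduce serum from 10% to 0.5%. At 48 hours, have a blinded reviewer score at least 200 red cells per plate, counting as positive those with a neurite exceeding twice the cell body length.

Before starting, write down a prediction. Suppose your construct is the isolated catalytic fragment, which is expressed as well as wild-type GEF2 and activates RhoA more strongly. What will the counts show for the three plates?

Start with the direction of the signal. Lowering serum removes much of the lysophosphatidic acid and other stimuli that keep RhoA active, so many Neuro-2A cells relax and extend neurites. TRIO's GEF2 domain switches RhoA back on. RhoA then acts through ROCK and myosin II to contract the cortex, retract processes and round the cell. Stronger GEF2 activity should therefore mean fewer positive cells.

You might wonder whether scoring red cells is a fair way to measure the effect of a green construct. Red cells lacking the GEF2 plasmid would behave like controls and dilute any difference. However, plasmids mixed in the same lipid complexes usually enter cells together, and the test plasmid is in twelvefold excess by mass, so nearly all visibly red cells should carry it. The few exceptions would affect every plate and would not change the order.

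Because the fragment and wild type are expressed equally, a difference between them can be attributed to their activity. The size of that gap depends on how much outgrowth wild type leaves to be suppressed, so predict a ranking rather than exact percentages.

Across the three runs, expect GFP alone to give the highest percentage of neurite-bearing cells, wild-type GEF2 a lower percentage, and the catalytic fragment the lowest, with many of its red cells rounded or bearing only short stubs.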